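In at least one *Vibrio harveyi* luxM luxS strain, which makes neither HAI-1 nor AI-2, added HAI-1 alone gives about a thousandth of the light that equimolar AI-2 gives. Yet it roughly doubles the response to low AI-2. This happens in cells freshly diluted in AB medium and read in mid-exponential phase. If you expect either signal alone to give bright cultures, you could discard good HAI-1 or wrongly conclude that your cells cannot sense it. Results differ between labs, so check the pattern in your own system.

**How should I set up the assay?**

By default, keep dilution and read time fixed, and test HAI-1 both alone and with AI-2. A workable recipe is an overnight culture diluted 1:100 in AB medium with 0.1 µM D-HAI-1 and 0.1–0.25 µM AI-2. More HAI-1 adds nothing to the boost, and the L-isomer reportedly does not induce light.

**Where does the thousandfold gap apply?**

It holds for light at both 0.25 and 5 µM under the conditions above. The gap is much smaller for exoprotease, roughly tenfold, and the two signals inhibit their own receptor kinases about equally in vitro. HAI-1 alone reportedly does induce light in other luxM luxS strains read after 14–16 hours. With another strain, medium or read time, measure the ratio before relying on it.

**Why might late readings differ?**

These mutants retain the gene for making a third signal, CAI-1, whose activity in wild-type cultures is low during exponential growth and high in stationary phase. Accumulated CAI-1 could assist HAI-1 in late readings, but this is unproven. Sensitivity to HAI-1 could instead rise with culture age regardless of CAI-1, or the difference could lie in the strain or lab.

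**How do I check my own cells?**

Dilute three independent overnight cultures 1:100 in AB medium, or your usual medium, and give each vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both signals in separate wells. Read light per OD600 in mid-exponential phase, and at your usual time if that differs.

If HAI-1 alone is nearly dark but boosts AI-2, keep the reagent and judge its activity by that boost. If the pattern differs, verify any HAI-1 that neither induces nor boosts with an HAI-1 reporter. In either case, plan around your own measured ratio for that read time.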